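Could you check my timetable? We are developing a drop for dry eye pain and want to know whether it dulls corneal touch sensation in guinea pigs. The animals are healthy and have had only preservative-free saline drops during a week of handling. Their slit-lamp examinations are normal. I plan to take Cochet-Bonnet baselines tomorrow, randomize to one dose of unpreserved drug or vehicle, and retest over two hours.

Go ahead tomorrow. Baselines need to wait until about day 21 when guinea pigs receive continuing benzalkonium chloride plus scopolamine, because those corneas pass through injury and numbness before becoming hypersensitive. Yours have received only saline, so there is no such transition to wait for.

Begin at 60 mm and retract the filament in 5 mm steps until two of three touches elicit a blink. Randomize, dose, and repeat at fixed intervals with the examiner masked. Compare changes from baseline between drug and vehicle, then confirm that the corneal surface is intact.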